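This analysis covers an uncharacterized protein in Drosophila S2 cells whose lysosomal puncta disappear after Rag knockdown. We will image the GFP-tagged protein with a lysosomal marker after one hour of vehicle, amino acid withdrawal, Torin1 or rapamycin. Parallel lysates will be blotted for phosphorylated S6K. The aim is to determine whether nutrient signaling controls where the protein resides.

First, we will classify every treatment by where it leaves TORC1, using tagged TOR or a validated antibody. Location will be recorded separately from kinase activity and expected Rag nucleotide state. Grouping by phospho-S6K would merge starvation, which releases mammalian mTORC1 from lysosomes, with inhibitors, which trap it there.

This distinction can reverse an outcome. In HeLa cells, Rag-dependent AP-5/SPG11/SPG15 accumulates on starved lysosomes yet falls beneath fed levels within an hour of inhibitor treatment, possibly because mTORC1 crowds it out. We will therefore consider a drug-induced loss plausible. Tests will remain two-sided, because fly cells may differ and TFEB moves onto lysosomes with Torin1.

Rag knockdown will show whether the fed signal is far enough above background to reveal a decrease. Puncta will be counted with a common threshold in all cells, including those with none. Each treatment mean will be divided by its replicate's vehicle mean.

If puncta decline while TOR stays lysosomal, we will treat competition as a candidate explanation and ask whether Raptor depletion prevents the decline.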